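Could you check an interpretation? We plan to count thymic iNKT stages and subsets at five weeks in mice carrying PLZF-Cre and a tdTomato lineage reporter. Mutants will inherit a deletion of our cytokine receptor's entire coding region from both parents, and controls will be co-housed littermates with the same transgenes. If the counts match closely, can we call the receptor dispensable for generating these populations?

Background and housing differences are the usual objection, but your co-housed littermates answer it.

A normal phenotype in a Cre-bearing mouse does make me ask whether removal was complete, since cells that a tool misses can carry on and hide a requirement. PLZF-Cre deletion of Il2rb leaves iNKT populations normal despite a severe germline defect, probably because excision is late and partial and protein lingers.

That requires a working gene to begin with. Your mutants never have one, and Cre merely turns on the colour. No thymocyte can escape deletion or retain receptor that it made earlier. Compare the counts as planned, and if they match with narrow confidence intervals, report that these populations can develop without the receptor.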